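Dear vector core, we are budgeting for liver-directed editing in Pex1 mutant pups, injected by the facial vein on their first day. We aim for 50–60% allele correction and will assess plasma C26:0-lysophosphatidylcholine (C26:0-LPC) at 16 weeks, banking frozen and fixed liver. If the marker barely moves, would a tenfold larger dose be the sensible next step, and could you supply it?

We could, but escalating assumes that your readout tracks the amount of repair. Where a metabolite has several routes in and out, its level may be insensitive to the one you are fixing. LPC is shaped by phospholipid turnover and clearance as well as peroxisomal oxidation, so you could buy a second cohort, see another flat result and abandon an effective vector.

For reasons not yet understood, C26:0-LPC in these mice stays elevated through 16 weeks in plasma and liver, even at high doses, while the liver's total C26:0 nearly normalizes. Go to your banked tissue first. Check editing, histology and the peroxisomal membrane protein ABCD3, then total fatty acids and C27 bile acid intermediates. If those show recovery, liver correction has worked. Order more vector only if they also point to inadequate correction, and then raise the dose in small steps while watching survival, because a tenfold jump could reach viral doses that kill most newborn mutants.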